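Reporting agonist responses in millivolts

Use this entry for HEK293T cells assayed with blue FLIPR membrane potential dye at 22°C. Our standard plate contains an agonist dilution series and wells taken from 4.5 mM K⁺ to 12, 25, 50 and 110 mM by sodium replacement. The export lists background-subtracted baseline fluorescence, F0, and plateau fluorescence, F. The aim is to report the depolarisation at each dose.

1. Fit ln(F/F0) = a − z × ln(K/4.5) above 10 mM, because Nernst behaviour fails near resting K⁺.
2. Compare the apparent charge, z, with −0.7, because even HEK cells may lack the required K⁺ dominance.
3. Verify magnitudes well below 0.6 electrically before use, since weak depolarisation can inflate results twofold or more.
4. Question magnitudes of 1 upwards, which suggest underestimates, as assumed Goldman-Hodgkin-Katz permeabilities can produce.
5. Once satisfied, calculate ΔV = (25.4 mV/|z|) × ln(F/F0). This can match voltage clamp to about 10%, although supporting evidence is thin.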